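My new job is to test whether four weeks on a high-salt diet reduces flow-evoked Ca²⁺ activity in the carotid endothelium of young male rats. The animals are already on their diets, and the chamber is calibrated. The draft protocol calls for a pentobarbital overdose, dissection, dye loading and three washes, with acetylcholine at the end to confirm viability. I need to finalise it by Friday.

The word "pentobarbital" worries me. Pentoject can nearly erase flow responses, although Euthatal apparently does not. Washing will not fix that, and acetylcholine will still work, so both diet groups could look healthy and equally insensitive to shear.

I will specify rising CO₂ at the approved rate, followed by femoral exsanguination, and confirm that nearly all control cells respond to flow alone at 2–2.5 dyn/cm². Little is known about other brands, so if injection is required, I will first compare flow responses after that exact product and after CO₂ in a few rats.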